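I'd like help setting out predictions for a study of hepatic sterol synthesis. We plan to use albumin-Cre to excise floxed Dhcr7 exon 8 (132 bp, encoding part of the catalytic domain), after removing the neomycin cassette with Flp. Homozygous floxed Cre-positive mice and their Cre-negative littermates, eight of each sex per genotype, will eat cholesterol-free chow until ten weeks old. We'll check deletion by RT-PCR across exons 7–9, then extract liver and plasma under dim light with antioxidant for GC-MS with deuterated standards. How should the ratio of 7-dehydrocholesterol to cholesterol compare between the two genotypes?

DHCR7 reduces 7-dehydrocholesterol (7-DHC) to cholesterol, so the prediction depends on whether the deletion disables the enzyme and whether the precursor forms quickly enough to accumulate.

Removing 132 bp preserves the reading frame, so the transcript should escape nonsense-mediated decay and could yield a protein lacking 44 residues. To prevent accumulation, that protein would need to retain a substantial share of normal activity. This is unlikely after losing so much of the catalytic region of a multipass membrane enzyme. RT-PCR should show a product 132 bp shorter, and its persistence would not indicate a failed knockout. Albumin-Cre recombination is largely complete by about six weeks, leaving several weeks for sterol pools to adjust.

The other concern is dilution by cholesterol from tissues with intact DHCR7. As rough estimates, an adult mouse makes 3–4 mg of sterol daily, with the liver contributing about 1 mg, while the liver holds around 3 mg and plasma around 1 mg. Hepatic synthesis therefore supplies the equivalent of these pools within days. Imported cholesterol and conversion of exported 7-DHC elsewhere will limit the rise, but erasing it would require almost immediate clearance. Even 0.1 mg retained in the liver would give a ratio near 0.03, against a normal value of a few thousandths. The diet adds essentially no cholesterol, and the protected extraction limits oxidative loss of 7-DHC.

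The ratio should therefore be markedly higher in Cre-positive mice, in both liver and plasma and in both sexes. Rough expectations are 0.001–0.01 or less in controls and several hundredths to several tenths, possibly higher, in knockouts, an increase of tens to hundreds of times. Most of the change should come from increased 7-DHC, with cholesterol remaining substantial, though possibly reduced, because other tissues still make it. Some control plasma values may fall below the quantification limit.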